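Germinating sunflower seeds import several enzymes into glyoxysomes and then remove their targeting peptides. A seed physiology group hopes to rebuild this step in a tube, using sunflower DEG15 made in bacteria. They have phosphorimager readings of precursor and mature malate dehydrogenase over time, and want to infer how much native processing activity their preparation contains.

Malate dehydrogenase precursor yields the same mature band under specific processing and general proteolysis, because its junction is unusually susceptible. Hence, after background subtraction, signal = specific cleavage + general cleavage. The first term can be zero however strong the signal.

You therefore need more demanding substrates. Assay thiolase and glyoxysomal citrate synthase precursors, and require discrete mature products from both, absent with buffer or inactive enzyme. Soluble bacterial DEG15 may yield neither, even given calcium and calmodulin. Applying this to sunflower is an extrapolation, so check with plant-derived dimer.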